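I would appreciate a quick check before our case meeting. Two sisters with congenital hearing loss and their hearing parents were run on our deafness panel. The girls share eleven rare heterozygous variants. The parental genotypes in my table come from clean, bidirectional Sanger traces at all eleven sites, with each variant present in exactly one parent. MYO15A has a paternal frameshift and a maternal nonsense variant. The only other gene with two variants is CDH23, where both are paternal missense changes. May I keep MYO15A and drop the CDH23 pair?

Yes, go ahead. Filtering on parental origin causes trouble when a variant caller misses a parent's allele, typically beside a repeat, so that something the children share seems to come from nobody. Your parental genotypes come from Sanger traces and account for all eleven variants, so you can take the assignments at face value.

1. Drop the CDH23 pair as a recessive explanation. Both changes came from the father, which places them on the same copy in his daughters, and you have found no maternal partner.

2. Keep the MYO15A pair. One change came from each parent, so both copies are affected, and loss of this gene's function is an established cause of recessive deafness.

3. Classify the two variants under your usual criteria, checking population frequency, the relevant transcript and the fit with the sisters' audiograms.

4. Complete any confirmation in the girls that your reporting policy requires.

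You can present MYO15A at the meeting as the leading explanation, with its variants shown to be in trans.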